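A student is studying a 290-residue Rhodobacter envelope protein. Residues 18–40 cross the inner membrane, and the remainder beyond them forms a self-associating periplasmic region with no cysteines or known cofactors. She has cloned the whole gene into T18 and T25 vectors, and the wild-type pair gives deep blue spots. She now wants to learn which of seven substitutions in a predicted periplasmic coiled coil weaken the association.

Both of her fusions still carry the membrane anchor, although the contact she wants to test lies outside it.

**1. Why does that matter when wild type works so well?**

Anchored fusions can remain strongly positive for every mutant, including defective ones. Crowding in the membrane might saturate the reporter, or native partners might bridge the fusions. Neither explanation is proven.

**2. What should she build and compare?**

She should attach T18 and T25 to the N-terminus of approximately residues 39–290, keeping the whole coiled coil. Omitting any signal peptide deliberately leaves the domain in the cytoplasm. After confirming a strong wild-type signal against empty vectors, she should spot pairs carrying each substitution in both partners beside wild type.

**3. One mutant is white as a free domain but blue at full length. What follows?**

It probably self-associates more weakly, provided an immunoblot excludes degradation. The blue spot does not cancel that finding. Because the approach has little validation, she should check affected and unaffected mutants by cysteine crosslinking of the intact protein in cells.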